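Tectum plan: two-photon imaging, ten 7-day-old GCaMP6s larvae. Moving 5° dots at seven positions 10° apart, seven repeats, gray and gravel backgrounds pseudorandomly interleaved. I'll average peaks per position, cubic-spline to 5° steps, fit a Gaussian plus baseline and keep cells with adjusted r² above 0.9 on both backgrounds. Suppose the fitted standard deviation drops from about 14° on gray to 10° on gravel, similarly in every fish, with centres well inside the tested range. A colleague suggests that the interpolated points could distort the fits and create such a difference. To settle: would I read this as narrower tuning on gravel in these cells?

The colleague's concern depends on how well the measured points already define the curves. Gaussians with standard deviations of 10° and 14° have full widths at half maximum of about 24° and 33°. With 10° spacing, both have several measurements across the peak and flanks, and a cubic spline follows such curves closely. Interpolation becomes troublesome when a peak is about as narrow as the spacing. Here its effect on width should be, roughly, a few tenths of a degree at most. It would also tend to broaden the narrower curve slightly, so it is a poor explanation for a 4° decrease.

The interpolated points do add no information, and treating thirteen values as independent flatters the adjusted r². The 0.9 threshold is therefore more lenient than it looks. However, it applies to both backgrounds in the same cells, so it mainly affects which cells are included and has little scope to create a consistent paired difference.

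A further possibility is that width trades off against baseline when the tails are poorly sampled. For a centrally placed cell, the ends of the 60° range lie about two standard deviations out on gray and three on gravel. The broader fit will be somewhat less precise, but with well-centred peaks and good fits, a systematic 40% overestimate in every fish is unlikely. Interleaving also makes drift or habituation an implausible source of the difference.

Yes, the result should be read as narrower spatial tuning of the calcium responses on gravel in these cells, by about 4°, or nearly 30%. The statement applies to cells well fitted on both backgrounds. Refitting the seven measured means is an easy way to answer the colleague, and should return essentially the same widths.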